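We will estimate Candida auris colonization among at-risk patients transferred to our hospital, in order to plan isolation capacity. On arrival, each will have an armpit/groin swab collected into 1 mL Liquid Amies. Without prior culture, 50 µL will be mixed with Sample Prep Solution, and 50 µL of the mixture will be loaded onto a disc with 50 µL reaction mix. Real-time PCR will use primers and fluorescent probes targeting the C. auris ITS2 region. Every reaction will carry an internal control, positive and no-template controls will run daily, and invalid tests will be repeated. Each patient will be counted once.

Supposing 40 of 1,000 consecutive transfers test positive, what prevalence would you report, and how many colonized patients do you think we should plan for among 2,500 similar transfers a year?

Probe-based PCR gives a signal only when both primers and the probe bind the same stretch of DNA. Other skin organisms could inflate the count only by closely matching all three, which is unlikely because bacteria lack ITS2 and its sequence distinguishes C. auris even from close relatives such as C. haemulonii. The controls address inhibition and reagent contamination, while counting consecutive patients once gives a sound denominator.

I would report a prevalence of 4.0%, with a 95% confidence interval of about 2.9–5.4%. Among 2,500 similar transfers, plan for about 100 colonized patients a year, with uncertainty in prevalence putting that annual average at roughly 70–135.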